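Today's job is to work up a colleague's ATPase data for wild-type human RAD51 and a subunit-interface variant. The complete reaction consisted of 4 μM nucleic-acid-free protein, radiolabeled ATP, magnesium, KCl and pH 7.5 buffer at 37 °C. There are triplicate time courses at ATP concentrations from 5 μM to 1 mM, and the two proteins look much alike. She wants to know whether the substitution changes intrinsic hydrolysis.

There is no DNA in these tubes, and that settles how I treat the resemblance. When RAD51 proteins look alike in an ssDNA-stimulated assay, I check the nucleotides per protomer. Wild-type activity crests at around 3 and then drops, so a large surplus of DNA can pull it down to the level of a slower variant. I would then want a DNA titration for each protein. Here nothing can push either protein past that crest, and her question concerns the unstimulated rate anyway.

The ordinary analysis will do. I will subtract spontaneous hydrolysis, take initial slopes and fit v = kcat[E][ATP]/(Km + [ATP]), with [E] set to 4 μM protomers. Basal turnover is slow, so I will make sure the signal clears background and the curves approach saturation. Then I will compare kcat and Km with their confidence intervals.

If they agree within reasonably tight limits, I will tell her that the substitution has no detectable effect on DNA-independent hydrolysis. She needs no further reactions to support that statement.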